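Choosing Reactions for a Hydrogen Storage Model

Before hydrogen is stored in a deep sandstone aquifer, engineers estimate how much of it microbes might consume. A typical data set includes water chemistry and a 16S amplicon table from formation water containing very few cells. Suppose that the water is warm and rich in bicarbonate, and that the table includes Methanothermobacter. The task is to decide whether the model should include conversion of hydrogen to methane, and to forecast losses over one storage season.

The usual approach removes listed contaminant genera and assigns reactions to the survivors, but it can turn laboratory DNA into a predicted gas loss. The lists were compiled largely from research on bacteria, so they miss the methanogens and other archaea that can occur in extraction blanks. Favorable chemistry shows only that such organisms could live there. Filtering also inflates them by 1/(1 − f), where f is the fraction of reads removed.

Establish origin before assigning the reaction. Sequence field, drilling water, extraction and no-template controls with the primers that detected the methanogen. In unfiltered data, compare counts and prevalence for each exact variant, checking whether shared variants could have spilled from samples into blanks.

If variants recur in formation water and are absent from controls, include methanogenesis as a probable resident capability, and seek cultures to constrain rates. If controls carry comparable amounts, or none could detect archaea, forecast losses both with and without the reaction. Do not simply set it to zero, because the detection may be real and no established abundance threshold decides the matter.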